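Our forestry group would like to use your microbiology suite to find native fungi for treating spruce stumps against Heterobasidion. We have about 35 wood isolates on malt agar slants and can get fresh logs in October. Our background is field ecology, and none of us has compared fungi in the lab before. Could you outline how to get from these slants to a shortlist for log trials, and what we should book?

I'd use a quick agar screen to thin out the collection, then choose your shortlist on spruce wood, because plates predict stump performance poorly. Allow about three months. Book an induction, a safety cabinet for two half days a week, autoclave runs, a microscope and incubators at 10 and 20 °C.

First, subculture each slant onto 2% malt extract agar, check purity and refrigerate backups. Send them for ITS sequencing so you can drop tree pathogens and anything hazardous to people. Obtain two or three local Heterobasidion strains, plus a commercial Phlebiopsis gigantea product such as Rotstop as your benchmark.

Next, place 5 mm plugs of candidate and pathogen 5 cm apart on 9 cm plates, with three replicates and pathogen-only controls. Also pair the pathogen with itself and a non-antagonistic fungus, since any neighbour can slow it. That is about 230 plates using two pathogen strains, as susceptibility varies. Follow them for three to four weeks at 20 °C, favouring isolates that overgrow the pathogen, since stump protection depends largely on occupying the wood. A stalled colony may be alive, so replate a plug from each pathogen colony, including controls, for a week or two. No regrowth suggests killing, unless the candidate grows out and masks it. Also check growth at 10 °C and spore production, as you'll need something sprayable.

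Take the best ten onto freshly cut spruce discs, six per treatment, including both killers and strong inhibitors, as either may protect wood. Spray with about 10,000 spores per ml, then apply Heterobasidion conidia at about 1,000 per ml a few hours later, testing each strain separately. Include benchmark, pathogen-only and uninoculated discs, the last to reveal existing infection. After about two weeks in humid boxes, score the area bearing Heterobasidion's distinctive pinhead conidiophores under a dissecting microscope. If you can't fell a small tree before October, autoclaved spruce blocks will do, though they flatter weak colonisers.

Choose three to five isolates that approach the benchmark and sporulate well, and start their inoculum plates three weeks before the logs arrive. Handle any green, powdery cultures last and box them separately, because Trichoderma readily contaminates everything else.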